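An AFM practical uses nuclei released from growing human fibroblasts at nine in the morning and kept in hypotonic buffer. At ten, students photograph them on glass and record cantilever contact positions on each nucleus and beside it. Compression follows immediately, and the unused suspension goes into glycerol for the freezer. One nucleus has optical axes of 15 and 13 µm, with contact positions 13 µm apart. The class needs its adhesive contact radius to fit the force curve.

Start with what each instrument sees. The photograph gives a horizontal outline, so averaging its axes yields a width of 14 µm and a radius R of 7 µm. The cantilever meets the nuclear top and the glass at different positions, whose separation gives h = 13 µm.

An undeformed sphere would stand 2R high. Adhesion lowers it by δ = 2R − h. The approximate small-deformation contact relation a² = Rδ then gives a = √(R(2R − h)).

This reasoning requires R and h to describe the nucleus at compression. Fresh dimensions can fail that requirement when nuclei are subsequently kept at −80 °C in 70% glycerol, since losses of around a quarter of the width and a third of the height can outlast dilution. Here, sizing and compression happen consecutively on the same fresh nucleus, and only the leftovers are frozen.

The students should therefore substitute their values unchanged: a = √(7 × 1), or about 2.6 µm. They can use that radius in a two-plate model with adhesion and fit the curve as usual.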